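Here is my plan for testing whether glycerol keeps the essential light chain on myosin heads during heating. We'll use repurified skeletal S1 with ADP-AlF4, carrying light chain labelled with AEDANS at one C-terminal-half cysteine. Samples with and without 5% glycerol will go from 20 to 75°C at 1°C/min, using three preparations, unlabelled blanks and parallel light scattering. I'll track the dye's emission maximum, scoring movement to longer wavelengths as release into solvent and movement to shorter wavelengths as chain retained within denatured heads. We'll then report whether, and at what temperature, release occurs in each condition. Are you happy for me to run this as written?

AEDANS emits at longer wavelengths in more polar, mobile surroundings. Reading that shift as dissociation works when a folded partner shelters the dye and departure exposes it to water, with the proteins otherwise unchanged. The issue is whether that correspondence lasts to 75°C.

Several smaller concerns look manageable. Five percent glycerol should alter solvent polarity only slightly, unlabelled blanks help correct background and scattered light, and repurification should remove free dye and unbound chain. ADP-AlF4 gives a defined starting state, although it stabilizes the motor domain much more than the light chain region, so the two need not melt together.

The larger difficulty is that the light chain itself changes structure during this ramp. A released chain could collapse around the dye or associate with other unfolded chains, burying the label and shifting emission to shorter wavelengths. The plan would score that real release as retention. Conversely, the labelled half could unfold and expose the dye while the chain remains attached elsewhere, giving apparent release. A single label reports its immediate surroundings without identifying which protein supplies them. Scattering will reveal aggregation but not whether the aggregates contain light chain, and three preparations would reproduce the same ambiguity. Since glycerol can alter both folding and aggregation, even a difference between conditions need not reflect retention.

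The scoring should therefore not be used as written. It is clearly ambiguous, and mistaking release for retention is a substantial risk. The scans can stay, but release should be assigned from aliquots taken along the same ramp, promptly centrifuged and run on gels to quantify both chains in supernatant and pellet. Light chain remaining soluble as heavy chain sediments would support release by that temperature. Labelled light chain heated alone, with and without glycerol, would show whether free chain itself sediments or shifts to shorter wavelengths.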